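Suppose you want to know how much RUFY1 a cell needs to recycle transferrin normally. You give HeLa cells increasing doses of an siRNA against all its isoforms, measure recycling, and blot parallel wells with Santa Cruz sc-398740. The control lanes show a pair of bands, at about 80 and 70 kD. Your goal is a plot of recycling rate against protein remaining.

Build your horizontal axis from the 80 kD band alone, and label it long-isoform RUFY1. You will be tempted to add the lower band, because a real short isoform has that size. But what this antibody sees there in HeLa does not go away on knockdown. It is non-specific.

Imagine the bands begin equally strong, and recycling falters when a tenth of the long isoform remains. Their sum reads 0.5 × 0.1 + 0.5, or 55%. You would conclude that cells barely tolerate losing half their RUFY1.

So separate the pair well, and keep the lower band out of every box, including the background. For light bands on a dark image, multiply area by background-subtracted mean intensity. Divide by the loading control, then by the same blot's average for control siRNA.

This antibody's behavior is only lightly documented, so verify that your highest dose sharply reduces the boxed signal. And remember that your siRNA also targets the short form. To plot total protein, find an antibody validated for both.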